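Neurofilament staining is meant to show whether mouse nerve terminals survive an antibody attack. The catch, I gather, is that the filaments can shatter and still take the stain. Anyone measuring brightness scores wrecked terminals as preserved, and can miss the benefit of a protective drug.

I also read about a fluorescent antibody fragment that marks surface receptors in living worms. It rides inside with them and probably supplies much of the glow from there, overstating what is on the surface. In each case the label goes on reporting a state of affairs that has ended.

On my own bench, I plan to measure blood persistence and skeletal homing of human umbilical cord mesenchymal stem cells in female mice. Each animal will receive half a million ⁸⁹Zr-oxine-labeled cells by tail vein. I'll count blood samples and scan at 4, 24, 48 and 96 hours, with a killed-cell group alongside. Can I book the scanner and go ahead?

Not yet. A dead cell's zirconium is as detectable as a shattered filament, and like the worm probe it moves to another compartment, passing through blood into bone. I would overestimate both persistence and homing, with blood exposure possibly several times too high. The microscopists can look for broken shapes, but PET can't distinguish free metal from labeled cells. My killed-cell group would only confirm that the artifact exists.

I need the released metal excreted. Deferoxamine largely achieves that, apparently without taking label from live cells. I'll add it to the animal approval at 50 mg/kg intramuscularly, alternating legs, with the first dose 30 minutes before the cells and then three daily through 96 hours. One group will go without it, to estimate the removable background. I'll also check blood against human-specific qPCR, where the ratio of areas under the curves should approach one.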